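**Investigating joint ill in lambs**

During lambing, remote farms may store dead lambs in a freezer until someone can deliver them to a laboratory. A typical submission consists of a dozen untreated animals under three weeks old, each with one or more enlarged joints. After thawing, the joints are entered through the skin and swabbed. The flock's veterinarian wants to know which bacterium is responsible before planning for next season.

A swab taken through the skin of a thawed carcass can collect skin bacteria along with the joint's contents. These organisms multiply during thawing, and fleece and creases can shield them from a quick flame. On the plate they may overgrow the pathogen or be mistaken for it.

1. Thaw the lamb under refrigeration and leave the body cavities closed.
2. Begin with an apparently healthy opposite joint as a control.
3. Remove dirt and **apply 70% alcohol before using any heat**.
4. Let the site dry completely, since wool holds liquid, and clear away the alcohol and wipes.
5. Flame for 2–4 seconds, open with a new sterile blade and swab the lining without brushing the wound margins.
6. Repeat on the two worst joints.

Considerable contamination will persist. Favor pathogens that grow abundantly and alone from diseased joints and seldom from controls, remembering that a control may harbor unseen infection.

This practice rests on limited experience in piglets. Check its performance in lambs by recording the fraction of cultures that are mixed, separately for diseased and control joints.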